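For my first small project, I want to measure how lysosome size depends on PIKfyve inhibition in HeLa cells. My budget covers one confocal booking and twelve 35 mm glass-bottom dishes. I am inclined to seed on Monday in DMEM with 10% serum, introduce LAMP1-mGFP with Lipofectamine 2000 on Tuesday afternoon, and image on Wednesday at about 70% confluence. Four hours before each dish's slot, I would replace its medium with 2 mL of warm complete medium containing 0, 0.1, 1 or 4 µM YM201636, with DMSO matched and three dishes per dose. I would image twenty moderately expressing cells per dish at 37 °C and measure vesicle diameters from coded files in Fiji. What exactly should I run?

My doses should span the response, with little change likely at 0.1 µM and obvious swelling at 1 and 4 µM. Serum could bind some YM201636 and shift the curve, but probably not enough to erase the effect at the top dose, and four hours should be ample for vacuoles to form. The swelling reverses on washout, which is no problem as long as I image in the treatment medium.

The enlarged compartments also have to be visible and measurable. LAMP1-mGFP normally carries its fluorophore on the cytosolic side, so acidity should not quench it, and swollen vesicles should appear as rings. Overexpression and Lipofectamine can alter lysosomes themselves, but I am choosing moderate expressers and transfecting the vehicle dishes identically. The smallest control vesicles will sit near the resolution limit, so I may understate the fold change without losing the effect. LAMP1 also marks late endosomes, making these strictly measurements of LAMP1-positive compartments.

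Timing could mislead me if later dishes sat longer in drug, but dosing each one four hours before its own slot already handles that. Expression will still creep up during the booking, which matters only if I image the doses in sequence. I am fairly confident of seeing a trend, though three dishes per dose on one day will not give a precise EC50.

Any trend also depends on the stated doses staying dissolved, so what else will the drug meet in the dish? One aspiration leaves a film of Tuesday's medium, including some Lipofectamine. Nothing in my design would tell me that this matters. It has only been found experimentally that YM201636 can precipitate readily with transfection reagents. The evidence is thin and the loss unmeasured, but my responses could be weaker and more variable, and an overnight wait is not known to prevent it.

I will keep the schedule and doses, but wash every dish, vehicle included, three times with 2 mL of warm complete medium just before adding its treatment in fresh medium. After dosing and before imaging, I will look for crystals that the vehicle dishes lack, treating the dose in any affected dish as uncertain even if vacuoles form. I will image in three rounds of all four doses, twenty cells per dish, and plot one diameter per dish from the coded files.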